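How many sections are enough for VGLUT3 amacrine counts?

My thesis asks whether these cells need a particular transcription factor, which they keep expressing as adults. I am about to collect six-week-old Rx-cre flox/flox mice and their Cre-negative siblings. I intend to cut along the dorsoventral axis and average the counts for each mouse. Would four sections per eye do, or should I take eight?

Placement matters more than number. Rx-cre can leave unrecombined cells throughout much of the retina while deleting completely on the nasal side. Extra dorsoventral sections would just measure a diluted effect more precisely.

Mark each eye before enucleation, log left or right, and cut nasotemporally through the nerve head. Give nasal counts their own comparison against position-matched controls. Support for this pattern is limited to one colony, so verify it first with your factor's antibody on an oriented wholemount. Finally, check leftover VGLUT3 cells with that antibody, because any that stain were never knocked out.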